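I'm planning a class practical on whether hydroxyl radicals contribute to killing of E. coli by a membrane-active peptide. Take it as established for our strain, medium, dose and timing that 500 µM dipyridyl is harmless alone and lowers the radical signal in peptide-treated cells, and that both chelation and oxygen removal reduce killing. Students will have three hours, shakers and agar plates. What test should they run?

Any rescue test trusts an inhibitor to work in stressed cells, where it may act quite differently than in healthy ones. With some membrane damage, otherwise harmless dipyridyl can increase radical signal, DNA breaks and death, making failed rescue misleading. Labs' results vary, so check any new compound for signal suppression and anaerobic agreement.

That trouble requires the chelator to fail, or do harm, during co-treatment. Under your exact conditions it lowers both signal and killing, and oxygen removal agrees. The ordinary interpretation therefore holds.

Have students prepare four tubes: solvent, peptide, 500 µM dipyridyl, and peptide plus dipyridyl. They should plate dilutions, calculate log killing against each matching control, and read the rescue as evidence that radicals contribute.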